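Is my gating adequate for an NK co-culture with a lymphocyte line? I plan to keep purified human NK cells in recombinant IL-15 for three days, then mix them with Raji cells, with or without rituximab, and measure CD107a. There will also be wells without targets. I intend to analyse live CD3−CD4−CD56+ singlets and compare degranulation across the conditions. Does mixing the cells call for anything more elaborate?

Your gate is suitable. The co-culture in which it causes trouble is one with activated CD4 T cells. After three days with those, a sizeable minority of human NK cells can stain for CD3, and many stain faintly for CD4. Excluding those markers then removes real NK cells from the mixed wells. People doing that experiment should load purified NK cells with a tracking dye before mixing and identify them by the dye.

Your wells contain only purified NK cells and Raji cells. Raji is a B cell line with no CD3 or CD4 to pass on, and neither recombinant IL-15 nor rituximab introduces any T cell material. The CD3 and CD4 exclusions will therefore treat the NK cells alike with and without targets, and you have no need to add a dye on that account.

Resuspend well to break up NK–target pairs, and use the wells without targets to establish background CD107a. Then compare Raji alone with Raji plus rituximab in your live CD3−CD4−CD56+ singlet gate, just as you planned.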